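Antibodies against 9-O-acetyl-GD3 are meant to report a sugar-bearing lipid on cells. They also give bands on protein blots of pre-B leukaemia extracts, where no signal was expected. Acetylated sugars on proteins endure the blotting, and probably resemble the lipid's own.

Mass spectrometry locates ubiquitin through a small remnant left after digestion. On cysteine, that remnant is often written off as too fragile. With ample starting material and no reducing agent, however, an identifiable portion gets through.

Each detector needs just one small feature to last.

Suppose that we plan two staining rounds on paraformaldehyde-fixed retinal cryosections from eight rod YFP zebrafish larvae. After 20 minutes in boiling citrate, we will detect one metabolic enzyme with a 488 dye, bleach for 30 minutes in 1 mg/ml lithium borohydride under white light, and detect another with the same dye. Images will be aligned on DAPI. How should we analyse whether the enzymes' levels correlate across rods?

Any such analysis takes for granted that processing has cleared the readout, although a strong signal may leave a substantial residue.

| Case | Supposed eraser | Possible survivor |
|---|---|---|
| Blot | Gel and transfer | Protein-bound sugar |
| Spectrum | Boiling and digestion | Ubiquitin remnant |
| Retina | Boiling and bleaching | YFP fluorescence |

The match is one of pattern only, but it suggests that YFP could enter both images. Rods rich in reporter would then seem rich in both enzymes, creating a false correlation.

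Rod YFP can indeed survive both treatments, even though boiling can quench GFP. The explanation is unknown and laboratories' findings are inconsistent. Image unstained sections before and after the whole sequence, at your staining exposure, against a treated non-transgenic sibling. Unless YFP falls to background, reserve green in both rounds and detect the enzymes in far-red, imaging after bleaching to exclude carryover. Calculate correlations within each larva only after confirming that both signals vanish in same-line no-primary controls.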